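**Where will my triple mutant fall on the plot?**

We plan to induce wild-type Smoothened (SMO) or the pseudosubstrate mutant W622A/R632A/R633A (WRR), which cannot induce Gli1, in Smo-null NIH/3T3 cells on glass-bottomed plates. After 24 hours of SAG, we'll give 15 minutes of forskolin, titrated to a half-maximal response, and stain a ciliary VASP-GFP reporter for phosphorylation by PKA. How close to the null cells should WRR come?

**Best answer**

Many would fear that forskolin will saturate the reporter, but your titration takes care of that.

The weak point is forecasting one measurement from a defect established with another. Losing a pathway's final output doesn't tell you which intermediate readouts have changed, and some may hardly move. If you place WRR beside the nulls because of Gli1, your prediction could be too high by roughly the whole gap between null and wild type, and you might discard a good plate as a mix-up.

Expect WRR near wild type. It can suppress ciliary phospho-VASP even though it cannot activate transcription. This is an observation without an agreed explanation, and other labs' results are mixed, so verify it in your cells.

Measure Gli1 mRNA in sister wells, and confirm that ciliary SMO levels match, since overexpression could conceal a partial defect. Add A635S as your control for impaired suppression. It is meant to make the pseudosubstrate phosphorylatable, and should give a higher signal than wild type, though not necessarily as high as null. If WRR comes out low in both phospho-VASP and Gli1, report both.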